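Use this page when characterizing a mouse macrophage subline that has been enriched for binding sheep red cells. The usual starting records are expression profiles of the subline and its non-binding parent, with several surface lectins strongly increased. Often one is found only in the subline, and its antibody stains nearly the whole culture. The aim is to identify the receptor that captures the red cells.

1. Keep every abundant, enriched lectin, even those weakly expressed in the parent. Enrichment selects whole cells, so an exclusive, uniformly stained lectin may merely accompany the receptor.

2. Prepare binding domains and antibodies for all candidates together, because sequential immunizations waste months.

3. Test each domain for red cell binding and each antibody for blocking, with positive and irrelevant controls, because staining cannot establish function.

4. Accept the receptor when staining, binding and blocking agree. Suspect a passenger only when both functional tests fail, since some antibodies miss the binding site.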